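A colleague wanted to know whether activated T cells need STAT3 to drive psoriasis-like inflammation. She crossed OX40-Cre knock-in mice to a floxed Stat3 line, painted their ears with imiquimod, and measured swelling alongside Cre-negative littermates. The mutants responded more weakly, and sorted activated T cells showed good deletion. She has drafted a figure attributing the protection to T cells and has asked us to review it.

Most people would begin with this littermate comparison, but OX40-Cre also recombines extensively in healthy epidermis and hair follicles. She should treat her mice as combined T cell and keratinocyte knockouts, and either cell type could explain the protection.

She should transplant Cre-positive marrow, carrying floxed or wild-type Stat3, into irradiated, congenically marked, Cre-negative hosts. After eight to twelve weeks, she can confirm chimerism and repeat the imiquimod. Protection caused by T cells should follow donor genotype. Transferring purified T cells would then exclude other marrow-derived cells.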